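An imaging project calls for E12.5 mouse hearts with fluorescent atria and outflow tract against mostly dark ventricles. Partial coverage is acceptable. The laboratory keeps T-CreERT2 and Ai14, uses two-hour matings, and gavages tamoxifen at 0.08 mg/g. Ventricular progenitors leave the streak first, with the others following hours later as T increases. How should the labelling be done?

This job separates closely spaced cohorts by timing while their shared driver changes strength. Such schemes go wrong when unwanted cells arrive during the inducer's slow decline and respond strongly to what remains. Thus a dose aimed at ventricular progenitors labels the atria about three times as fully, probably because their progenitors contain more Cre.

That problem requires the unwanted cohort to come second. Here it comes first, and has largely finished expressing the driver before a late dose arrives. Nothing depends on clearance, and the stronger expression belongs to the desired cells.

Ordinary timed induction with the existing line will therefore serve. Count the mating as E0, gavage once at E7 plus 7 hours, and collect at E12.5. Expect labelled atria and outflow tract, with the ventricles largely spared.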